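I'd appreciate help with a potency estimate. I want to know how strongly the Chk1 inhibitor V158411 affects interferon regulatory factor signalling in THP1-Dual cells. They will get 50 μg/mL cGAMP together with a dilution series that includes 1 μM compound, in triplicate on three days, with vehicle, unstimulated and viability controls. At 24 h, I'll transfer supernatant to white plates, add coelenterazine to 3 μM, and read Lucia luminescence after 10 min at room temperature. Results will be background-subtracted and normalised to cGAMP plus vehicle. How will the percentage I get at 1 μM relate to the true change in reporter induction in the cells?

I picture the cells sensing cGAMP and secreting Lucia for 24 hours, so the supernatant holds their accumulated output. Chk1 inhibition could slow or kill some of them, reducing output without touching signalling, but the viability controls should reveal any substantial loss.

The enzyme then travels to the plate with the compound. Could V158411 inhibit it? It would need to bind appreciably at 1 μM or less, and Lucia uses no ATP, so a kinase inhibitor has no particular reason to do so. I think that unlikely, and spiking compound into stimulated control supernatant would check it.

Once coelenterazine arrives, the light decays during the ten-minute wait. An equal fractional decay cancels on normalisation. Bright wells exhausting their substrate would understate inhibition, but that requires consuming much of a micromolar supply with enzyme that is probably, as a rough estimate, nanomolar or below. A supernatant dilution series would confirm linearity.

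With equal delays across wells, I expect the percentage to track the true change in reporter induction reasonably closely. A reading of 30% of control means about 70% less induced Lucia over 24 hours, attributable to the pathway where viable cell numbers hold up.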